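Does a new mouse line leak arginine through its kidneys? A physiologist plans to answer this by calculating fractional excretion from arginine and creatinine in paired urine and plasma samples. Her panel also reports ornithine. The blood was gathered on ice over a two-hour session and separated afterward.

Fractional excretion equals (urine arginine × plasma creatinine)/(plasma arginine × urine creatinine). If only a fraction f of plasma arginine survives handling, the answer is multiplied by 1/f. Even cleanly drawn mouse blood can fall from about 100 to under 20 µM arginine during two hours on ice, with ornithine exceeding 150 µM, probably through arginase. That would inflate excretion at least fivefold. Since f varies, she must keep it near one by collecting again, spinning each tube immediately and quick-freezing the plasma. Evidence for this loss is limited, but comparing held and promptly spun halves of fresh draws would test it.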